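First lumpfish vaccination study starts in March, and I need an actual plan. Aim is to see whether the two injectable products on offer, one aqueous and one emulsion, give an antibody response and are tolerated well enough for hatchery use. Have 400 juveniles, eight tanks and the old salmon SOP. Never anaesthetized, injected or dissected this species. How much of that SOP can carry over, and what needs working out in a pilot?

Keep the salmon SOP's randomisation, blinding, hygiene and records, but pilot anaesthesia, injection, lesion scoring and the ELISA on about 40 fish, ideally with a lumpfish hatchery vet present.

Dissect a few first, using dye injections to establish needle depth and a ventral site behind the suction disc that avoids the viscera. Follow each product's dose and minimum size. Try buffered MS-222 at around 100 mg/l on a few fish, timing induction and recovery. Judge depth by ventilation and response to touch, since attached fish may not roll over. Then watch ten fish per product for two weeks.

For the main study, use 120 fish each for PBS, aqueous and emulsion, tagged and mixed at 15 per treatment per tank so tank effects don't confound the comparison. Elastomer marks suit fish too small for PIT tags. Hold at about 10 °C with smooth resting surfaces, and never pull attached fish straight off.

Take baseline blood from pilot fish, then sample four per treatment per tank at 300, 600 and 900 degree days. Record mortality, feeding and growth, and score adhesions, pigment and residue separately against controls, with some histology. Agree acceptable limits with the hatchery beforehand.

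Source anti-lumpfish IgM, coating antigen and positive serum now, because salmon reagents are unlikely to work. Expect small, terminal bleeds.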